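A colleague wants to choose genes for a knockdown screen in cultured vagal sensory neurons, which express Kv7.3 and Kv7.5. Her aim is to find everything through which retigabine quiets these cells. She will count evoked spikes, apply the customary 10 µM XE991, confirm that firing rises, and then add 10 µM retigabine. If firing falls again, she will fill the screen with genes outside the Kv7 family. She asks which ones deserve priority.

It is usual to assign whatever survives a blocker to another target, but that assumes complete block, which a rise in firing cannot establish. About half the current through cloned Kv7.3/Kv7.5 survives 10 µM XE991. At −20 mV, 10 µM retigabine enhances that remainder until it exceeds the starting current, with no other target required. This strong rescue probably reflects the weak sensitivity of Kv7.5 to XE991. Kv7.4 is largely blocked and recovers very little.

Findings vary from lab to lab, and native channels need their own test. She should clamp a few neurons at a voltage relevant to her assay and record Kv7 current in vehicle (Iv), in XE991 once inhibition has levelled off (Ix), and in both drugs (Ir). Ix/Iv gives the unblocked fraction, and (Ir − Ix)/(Iv − Ix) estimates recovery, with one meaning complete restoration. She should then count spikes under matching conditions.

If firing falls while the current stays almost fully suppressed, she can order the screen as planned. If the current returns, the Kv7 genes go at the top of her list.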